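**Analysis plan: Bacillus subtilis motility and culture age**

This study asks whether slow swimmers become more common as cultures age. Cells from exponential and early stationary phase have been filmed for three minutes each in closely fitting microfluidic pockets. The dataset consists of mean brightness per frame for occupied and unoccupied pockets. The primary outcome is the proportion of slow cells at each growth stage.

Classification will rest on each cell's behavior over time. Confined swimmers can enter and leave slow states, so scoring entire recordings could count temporary slowdowns as slow cells.

We will divide the standard deviation in moving 5-second windows by that of an unoccupied pocket. Provided the pooled values have two modes, a threshold between them will define slow windows. Cells with over 90% slow windows will count toward the primary outcome, and we will vary this untested cutoff. Switching cells and average time spent slow will be tabulated separately for each growth stage.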